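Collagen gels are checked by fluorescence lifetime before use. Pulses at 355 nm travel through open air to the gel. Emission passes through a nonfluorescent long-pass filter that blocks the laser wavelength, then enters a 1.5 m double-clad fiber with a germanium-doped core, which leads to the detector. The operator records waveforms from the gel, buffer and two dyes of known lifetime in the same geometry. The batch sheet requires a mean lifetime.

When one germanium-core fiber both delivers ultraviolet pulses and collects emission, its launch end gives an early fluorescence burst that must be excluded by timing. Here the excitation travels through air and is blocked before reaching the fiber. No such burst is generated, so the ordinary analysis applies.

1. Inspect the buffer trace and the peak heights, because stray light or detector saturation can distort any lifetime.
2. Subtract the constant baseline measured before the pulse, since an offset shifts the centroid.
3. Use the entire pulse, from before its rise through five to seven lifetimes, because cutting the tail shortens the answer.
4. Find t₀ by subtracting the first dye's known lifetime from its centroid. Do this in every channel used, as instrument delays vary with wavelength.
5. Calculate τ = ΣtI(t)/ΣI(t) − t₀, where I is the corrected signal. This gives the intensity-weighted mean lifetime for the batch sheet.
6. Process the second dye identically, because an independent standard can reveal a calibration error.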